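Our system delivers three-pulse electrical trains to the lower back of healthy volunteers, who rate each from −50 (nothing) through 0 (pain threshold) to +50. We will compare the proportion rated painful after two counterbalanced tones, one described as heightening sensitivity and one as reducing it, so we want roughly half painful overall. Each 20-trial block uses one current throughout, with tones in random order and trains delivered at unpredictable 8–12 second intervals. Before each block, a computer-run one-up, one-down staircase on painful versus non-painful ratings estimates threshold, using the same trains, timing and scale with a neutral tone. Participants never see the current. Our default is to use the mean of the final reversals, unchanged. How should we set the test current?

The target is a current rated painful on about half of the test trials. A one-up, one-down staircase settles where painful and non-painful responses are equally likely, so it estimates the required quantity. An adjustment would be warranted only if calibration and testing differed in a predictable direction.

Stimulus differences could cause this, because trains summate and timing affects anticipation. Here, however, the trains, intervals and scale are identical, and the hidden, computer-controlled current gives no outside cue to the expected rating.

Habituation or sensitisation could move the threshold after calibration. Twenty trials at about ten seconds each last a little over three minutes, which is comparable to a typical staircase. The final reversals therefore come after similar stimulation at the same rate, when much of any rapid adaptation should already have occurred. Recalibrating before each block prevents slower drift from accumulating. Some drift may remain, particularly once the current is fixed, but random ordering spreads it across both tones.

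The tones themselves also differ from calibration. Their suggestions push in opposite directions around the neutral tone, although the heightening effect could be the stronger. If it raised the painful proportion to 70% while the other lowered it only to 45%, the overall figure would be about 58%, which is still roughly half.

The remaining issue is how much such errors cost. For a logistic response curve, sensitivity to a small shift is proportional to p(1 − p), where p is the proportion painful. This is 0.25 at 50%, 0.24 at 40% or 60%, and 0.21 at 30% or 70%. Even a twenty-point miss thus retains about 84% of the expected difference between tones. Staircase noise may push individual blocks further, but it can do so in either direction, so a fixed offset would not correct it and could move well-centred blocks towards floor or ceiling.

The test current should therefore be the mean of the final reversals from the staircase preceding each block, unchanged.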